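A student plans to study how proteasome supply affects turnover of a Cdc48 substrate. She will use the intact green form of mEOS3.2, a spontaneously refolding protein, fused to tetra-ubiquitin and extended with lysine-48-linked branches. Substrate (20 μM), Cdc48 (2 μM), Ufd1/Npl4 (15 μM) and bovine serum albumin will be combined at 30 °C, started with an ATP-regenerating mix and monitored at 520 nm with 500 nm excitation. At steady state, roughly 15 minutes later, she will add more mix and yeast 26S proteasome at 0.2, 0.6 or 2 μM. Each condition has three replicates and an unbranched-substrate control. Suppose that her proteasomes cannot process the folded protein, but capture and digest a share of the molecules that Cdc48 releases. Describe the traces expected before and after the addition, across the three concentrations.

I start with what Cdc48 does alone. Ufd1/Npl4 recruits the lysine-48-branched substrate, and unfolding quenches its chromophore. Because the green form has an intact backbone, released molecules can refold and fluoresce again. Unfolding and refolding should therefore reach a balance, and the proteasome adds an irreversible exit from that cycle.

Could a further fall just mean that more protein is being held unfolded? At one substrate per proteasome, holding would darken only 1%, 3% or 10% of the 20 μM pool, or twice that with doubly capped particles. That could contribute to a small early drop, but it couldn't sustain a large decline, and here captured molecules are digested. Bleaching should also appear in the unbranched control, while failed refolding has no obvious reason to increase with proteasome dose. A buffer-only addition would measure that drift, and an endpoint gel would confirm cleavage.

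I also wonder whether ATP could run out. With regeneration and a second dose of mix, that seems unlikely over the early traces. It would also let the protein refold, raising the signal, so it couldn't imitate degradation.

Before the addition, I expect all three branched-substrate traces to fall together and level off at a nonzero plateau. Afterwards, apart from a dilution step, they should decline again, slowest at 0.2 μM proteasome, faster at 0.6 μM and fastest at 2 μM. The slopes needn't span tenfold, because capture competes with refolding and cannot ultimately outrun delivery by Cdc48. The curves will flatten as usable substrate is consumed. The unbranched control, poorly recruited to Cdc48 and resistant to the proteasome while folded, should stay nearly flat apart from dilution.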